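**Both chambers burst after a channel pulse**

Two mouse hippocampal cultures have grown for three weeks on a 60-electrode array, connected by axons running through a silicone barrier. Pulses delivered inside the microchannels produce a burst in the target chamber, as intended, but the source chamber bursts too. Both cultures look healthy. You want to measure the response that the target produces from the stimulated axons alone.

**Cause.** Spikes travel backward along the axons and recruit the source network, which then sends extra input to the target.

**Remedy.** Block excitatory synapses in the source chamber with CPP and CNQX. Avoid tetrodotoxin (TTX), which can cost you around 90% of evoked target responses, probably by entering the channels and stopping conduction. A calculated counterflow is no guarantee in channels packed with axons, and the target's spontaneous firing can look normal throughout. Glutamate antagonists leave conduction intact even if they seep in.

1. Record spontaneous and evoked baselines. Try 200 biphasic pulses of ±800 mV, 260 µs per phase, spaced 3 seconds apart.
2. Add CPP and CNQX to the source, starting at 50 µM each, to block NMDA and AMPA/kainate receptors.
3. Set the target's fluid surface about 2 mm higher. Pressure is density × gravity × height difference, giving about 20 Pa. Go by height, since well shapes may differ.
4. Exclude the first 20 minutes after handling, and include a sham medium exchange.
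5. Repeat the train and count spikes per electrode 10–300 ms after each pulse on both sides. Source responses should vanish and target responses should remain. If the target fades, investigate antagonist leakage.
6. Inspect the source for intrinsic firing and directly evoked backward spikes, which survive the blockade.

**What to expect.** The target response may peak somewhat earlier, and large spontaneous bursts may become slightly weaker and more frequent. Analyze large and small bursts separately to see this. Call a response monosynaptic only if it is early, time-locked, and abolished by receptor blockade in the target.

**Limits.** This advice rests on one device design, without direct leakage measurements, so rely on step 5 to validate your setup. Networks driven by other transmitters may stay active. TTX remains suitable when only spontaneous target activity matters.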